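An agent that never gets past a barrier makes whatever lies beyond seem absent or unresponsive. I met this twice in today's reading.

Lipid-deficient nematodes can still arrest when fed a free fatty acid, although the same dose of its methyl ester helps them develop. The ester possibly crosses membranes more easily. Testing only the acid, I'd have dismissed a lipid that matters.

Likewise, an insect gland can appear empty of lipid because its wall excludes the dye, even when related species stain well. Puncturing it reveals the contents. Both negatives say little until delivery is established.

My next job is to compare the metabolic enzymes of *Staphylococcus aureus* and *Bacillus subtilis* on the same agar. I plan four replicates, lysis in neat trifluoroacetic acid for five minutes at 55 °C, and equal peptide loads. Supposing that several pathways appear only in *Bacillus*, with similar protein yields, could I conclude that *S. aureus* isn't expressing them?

I'd be trusting one treatment to open two different walls, just as with the glands. It works for *Bacillus*, but in *S. aureus* it can identify roughly a third as many peptides as bead-beating, perhaps because the wall stays partly intact. My silent pathways could be extraction losses, repeated in every replicate.

So I couldn't conclude that. Neither matching yields nor complete killing establishes coverage, which has to be judged from identifications in *S. aureus* itself. The known remedy is closer to puncturing than to changing chemical form. I'll bead-beat both species in buffered 8 M urea, unheated, with 0.1 mm silica for three 45-second cycles at 6.5 m/s, and examine each one's peptide counts before interpreting any gap.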